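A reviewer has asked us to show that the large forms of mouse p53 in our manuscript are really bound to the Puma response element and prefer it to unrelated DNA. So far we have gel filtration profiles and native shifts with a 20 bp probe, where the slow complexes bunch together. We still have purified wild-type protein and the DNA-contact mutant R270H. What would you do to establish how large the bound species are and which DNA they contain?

Run lightly glutaraldehyde-fixed binding reactions on an SDS gel in the cold, and look for labelled DNA on the p53 ladder. A short duplex accompanies the fixed protein even though it is a poor substrate for the fixative. You therefore get the sizes that your native gels lack while still seeing which species contain DNA.

**Prepare the reagents.** Give the Puma site and a scrambled duplex different infrared labels. Test fresh glutaraldehyde across 0.01–0.5% and settle on a low concentration that holds the tetramer together, probably 0.025%. Heavy fixation makes migration misleading.

**Set up the reactions.** Use wild type with each probe separately, with both together and with neither, plus R270H with the Puma probe. Keep within 2.5 µg protein and 250 ng DNA per 50 µl. After 15 minutes at 25°C, fix for 20 minutes.

**Run the gel.** Mix with SDS sample buffer and load without boiling, as retention after heating would need its own test. Use a 4–12% MOPS gel at 4°C and 150 V. Stop when the 50 kDa standard has covered three-quarters of the gel, after around 3.5 hours. Unbound DNA may be gone by then.

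**Read the bands.** Capture both dye channels, then apply a protein stain and overlay. Look for Puma signal at about 260 kDa and at intervals of 200–250 kDa above, roughly halving with each added tetramer. The mutant and DNA-free lanes should show oligomers only by stain. Dye relative to stain estimates how heavily each species is loaded.

**Assess specificity.** Scrambled DNA will label single tetramers too, so emphasize competition in the higher bands. Divide double-tetramer dye by single-tetramer dye, expecting around 0.6 for a good site and no more than about a quarter for scrambled DNA.

In your reply, avoid affinity estimates, because an unknown share of the DNA is retained. Present the native gels alongside, and add electron microscopy if needed, since co-migration cannot establish absolute stoichiometry or architecture.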